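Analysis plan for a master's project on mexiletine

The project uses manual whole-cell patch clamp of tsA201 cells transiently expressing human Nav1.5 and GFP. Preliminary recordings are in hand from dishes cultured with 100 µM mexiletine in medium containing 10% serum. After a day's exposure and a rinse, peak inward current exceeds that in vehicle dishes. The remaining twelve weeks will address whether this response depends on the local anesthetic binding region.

The primary comparison will be wild type against Y1767A, which is expected to abolish the response. F1760A will follow only if time permits. It is the conventional mutant for acute block, but prolonged mexiletine treatment still increases its current, so a preserved response there cannot exclude the region.

Sister dishes from every transfection will receive drug or vehicle for 24 hours in one serum lot. Following washout, cells will be held at approximately −140 mV in 15 mM sodium, and inactivation curves will be used to confirm complete availability.

For each construct, enhancement is defined as R = mean treated pA/pF ÷ mean vehicle pA/pF. A mixed model will test construct by treatment, with cells nested in transfections. Variability in the preliminary recordings will determine sample size.

Support for the hypothesis requires wild-type R above one, Y1767A R near one, and a significant interaction. Surface staining will address trafficking separately. Because existing evidence is slight and altered folding or gating could also erase enhancement, the thesis will not claim to have demonstrated binding.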